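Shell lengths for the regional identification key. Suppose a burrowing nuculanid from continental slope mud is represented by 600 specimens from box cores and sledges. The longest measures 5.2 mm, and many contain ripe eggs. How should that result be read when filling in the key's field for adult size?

Every specimen comes from cores or sledges. In trench thyasirids these can miss larger, differently shaped shells, which for this nuculanid is only a risk.

1. Read 5.2 mm as the observed maximum, because numbers cannot cancel shared bias and ripe bivalves can keep growing.
2. Check available deep-digging, sediment-rich trawl catches, including related species' jars. Evidence for their advantage is thin, so compare maxima by gear.
3. Try prodissoconchs or DNA on larger shells, since they could be another species.
4. Revise the size if they match. Without suitable catches, enter "to 5.2 mm in examined material; full-grown size and form unconfirmed".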